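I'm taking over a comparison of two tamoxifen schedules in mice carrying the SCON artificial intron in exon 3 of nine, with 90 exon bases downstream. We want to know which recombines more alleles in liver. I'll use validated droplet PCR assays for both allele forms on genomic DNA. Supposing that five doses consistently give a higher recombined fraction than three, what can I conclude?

A splice donor left behind after recombination gives me pause, since it can find another acceptor and change the message. This one could join exon 4, removing the stops and 90 bases in frame. That varies between alleles and labs, so anyone claiming a null should check the exon 3 to 4 junction, and would prefer a frameshifting site.

To mislead me, though, skipping must reach my readout or my claim. It happens in RNA, whereas both of mine concern DNA. Even if every transcript skipped, the droplet counts would be identical. I can run the comparison unchanged and conclude that five doses recombine more alleles.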